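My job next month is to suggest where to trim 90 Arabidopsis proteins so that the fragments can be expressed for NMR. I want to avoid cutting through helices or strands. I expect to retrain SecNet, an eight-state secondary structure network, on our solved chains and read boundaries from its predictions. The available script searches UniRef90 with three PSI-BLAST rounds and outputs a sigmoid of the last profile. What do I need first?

My boundaries depend on the residue labels, so the inputs come first. SecNet gives up almost two percentage points with round 3 alone compared with rounds 1 and 2 together, and around half a point with a sigmoid. I'll save both early profiles and concatenate their raw log-odds into 40 features per residue. Since other labs' findings conflict, I'll train that version and the script's version over a few seeds and compare them on the same held-out chains. Unless the script's version clearly wins, I'll choose cuts using the two-round model.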